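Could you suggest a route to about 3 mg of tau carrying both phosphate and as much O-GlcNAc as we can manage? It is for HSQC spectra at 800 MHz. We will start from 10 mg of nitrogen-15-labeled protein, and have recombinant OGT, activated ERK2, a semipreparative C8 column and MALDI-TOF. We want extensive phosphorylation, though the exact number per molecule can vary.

One of your reactions is incomplete, so its product needs enriching, while the other turns a single protein into a large family of forms. A separation that relies on a slight difference works best when the molecules are otherwise alike. Make them diverse first, and that difference can vanish in the spread.

Here the slight difference is the sugar's retention shift, and mixed phosphoforms probably mask it. Start with ERK2, and you will be left with whatever occupancy the crude OGT reaction gives.

C8 enriches O-GlcNAc tau before phosphorylation, but not detectably afterward, so add phosphate last. You give up only a roughly 1.4-fold boost to glycosylation, and ERK2 adds about 17–19 phosphates either way. Incubate 0.8 mM tau with 10 µM OGT and 10 mM UDP-GlcNAc for three days at pH 7.6 and 31°C. Heat, centrifuge, and collect narrow C8 fractions, checking each by MALDI-TOF. Desalt the poorly modified ones and put them through a second round. The combined enriched pools should give about 3 mg, which you can then desalt and phosphorylate.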